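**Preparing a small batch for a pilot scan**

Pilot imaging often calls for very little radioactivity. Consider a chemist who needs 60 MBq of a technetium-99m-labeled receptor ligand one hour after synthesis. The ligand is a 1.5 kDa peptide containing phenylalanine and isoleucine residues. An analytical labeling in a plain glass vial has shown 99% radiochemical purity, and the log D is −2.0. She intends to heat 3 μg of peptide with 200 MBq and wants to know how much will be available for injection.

A radiochromatogram describes only the material that was in the sampled liquid. Anything bound to the vessel is invisible to it. When a few micrograms of peptide carry hydrophobic side chains, untreated glass may hold more than four fifths of the activity. A low log D offers no assurance, because a hydrophilic molecule can have adhesive regions, and generic surface binding capacities may predict half the real loss or less.

The quantity to plan with is therefore:

Usable activity = starting activity × recovery × radiochemical purity × decay factor.

The chemist should provisionally expect under 200 × 0.20 × 0.99 × 0.89, or about 35 MBq, which falls well short of her requirement.

To improve this, she first adopts silanized glass. She then labels 5, 15 and 30 μg portions at the intended volume and temperature, with an untreated vial as a control. After emptying each vial, she measures both it and its former contents. Withdrawn activity, corrected for decay and divided by starting activity, is the recovery. The four-fifths figure is poorly replicated and the gain from these remedies is not well quantified, so her own measurements decide. A control with high recovery would justify keeping plain glass.

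Next she matches activity to mass. The amount in nmol is 1000 × μg / molecular weight, and MBq per nmol equals GBq/μmol. Thus 15 μg is 10 nmol, and 1000 MBq gives 100 GBq/μmol. Taking a portion of this batch is more dependable than miniaturizing the reaction.

Before removing any unlabeled peptide, she compares molar activities by biodistribution, noting the mass injected per animal. Tumor uptake may be greatest in the middle of the range, probably because some carrier occupies sites elsewhere while an excess competes in the tumor. The optimum depends on the tracer and model. Finally, she chooses a mass within that range that gives consistent recovery and verifies it in a full-sized run.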